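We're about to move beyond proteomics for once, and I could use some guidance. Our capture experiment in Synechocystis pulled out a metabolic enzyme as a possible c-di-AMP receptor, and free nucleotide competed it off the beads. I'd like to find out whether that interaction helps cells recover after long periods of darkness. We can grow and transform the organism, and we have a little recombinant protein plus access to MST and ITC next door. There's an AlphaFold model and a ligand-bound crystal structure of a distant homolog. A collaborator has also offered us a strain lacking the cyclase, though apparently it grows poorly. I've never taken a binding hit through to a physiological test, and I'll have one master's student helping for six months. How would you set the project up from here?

I'd build the project around a mutant enzyme that works normally but can't bind c-di-AMP, since that tests the interaction itself.

1. In months one and two, make more protein and confirm binding by MST, then ITC if yields allow, with ATP and c-di-GMP as specificity controls. Test whether c-di-AMP changes activity at substrate concentrations near Km.

2. Meanwhile, have the student establish wild-type recovery after, say, two, four and seven days of darkness, using spot dilutions and regrowth curves. Start the enzyme knockout now, because segregation takes weeks.

3. By month three, test four to six pocket mutants. Include some that remove adenine stacking and recognition, since removing only phosphate contacts may leave enough binding to make an important interaction look minor. Which contacts matter varies between pockets, and a distant homolog only suggests residues, so measure loss of binding, folding and basal activity for each.

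4. In months three and four, introduce the best one or two at the native locus, alongside a wild-type control with the same marker. Confirm full segregation and protein levels.

5. Use the remaining time to compare recovery in three independent clones each, with continuous-light controls.

Keep the cyclase strain as supporting evidence, since its poor growth confounds recovery and favours suppressors. If no mutant cleanly loses binding, map the site by HDX-MS, which suits your proteomics background. Validated binding, an effect on activity and segregated strains would already be a good six months.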